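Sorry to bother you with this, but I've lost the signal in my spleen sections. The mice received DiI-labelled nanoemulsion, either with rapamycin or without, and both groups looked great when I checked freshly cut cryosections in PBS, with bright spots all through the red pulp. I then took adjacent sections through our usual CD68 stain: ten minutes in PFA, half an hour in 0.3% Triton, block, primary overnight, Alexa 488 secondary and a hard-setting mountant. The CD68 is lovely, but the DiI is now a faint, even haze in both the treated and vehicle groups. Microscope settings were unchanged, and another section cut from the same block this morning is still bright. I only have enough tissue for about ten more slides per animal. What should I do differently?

The Triton has almost certainly extracted the DiI, which PFA does not fix in place. Leave detergent out of every step, including the block, antibody diluent and washes. Sectioning usually exposes enough CD68. Use a non-setting aqueous mountant and image the same day, since hard-setting media can also spread the dye.

Before committing more slides, fix three sections from one animal. Stain one without detergent and one with 0.01% digitonin for ten minutes, in case CD68 needs gentle permeabilisation, and leave the third in PBS to check fixation alone. Image each in PBS and again after mounting to reveal any mountant effect.

If neither stain preserves both signals, photograph the DiI first, run your usual stain on that same section, and align the images using DAPI in both rounds.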